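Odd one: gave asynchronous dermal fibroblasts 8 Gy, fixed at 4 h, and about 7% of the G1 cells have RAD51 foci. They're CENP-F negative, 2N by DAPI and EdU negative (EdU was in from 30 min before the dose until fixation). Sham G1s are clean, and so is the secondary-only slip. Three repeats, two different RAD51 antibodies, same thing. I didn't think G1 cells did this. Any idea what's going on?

My best bet is that they're in G1 now but weren't when you irradiated them. Cells in G2 or mitosis can divide with their breaks, giving 2N, CENP-F-negative daughters that are EdU negative because replication had already finished. Each yields two, so 2 to 3% of the culture dividing would cover your 7%.

I'd consider three explanations, in this order:

1. The damage came through mitosis. Don't count on the G2 checkpoint stopping every cell, even at 8 Gy. Look for positives in sister pairs, with small nuclei, bridges or micronuclei, and score these daughters separately.

2. RAD51 really is loading in G1. Limited resection occurs there, and centromeric and ribosomal DNA breaks can recruit RAD51. Co-stain with CENP-A or CREST and a nucleolar marker such as UBF.

3. The foci are RAD51 accumulations away from breaks, which both antibodies would detect. Check whether they overlap gamma-H2AX and RPA and survive pre-extraction, though inherited foci may have little RPA.

The quickest deciding experiment is to block division with nocodazole, starting at 50 ng/ml, from 1 hour before irradiation until fixation. Run sham and irradiated slips with drug or vehicle, keep the EdU, and fix at 30 minutes, 2 hours and 4 hours. Inherited foci should largely disappear from your G1 gate. Exclude mitotic and 4N cells, since those slipping out of arrest can resemble G1, and check that S/G2 cells still form foci in the drug.

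On a parallel slip, add cytochalasin B, around 3 µg/ml, from just before irradiation until fixation. Anything that divides becomes binucleate, so foci concentrated in binucleates support the first explanation. Include a drug-treated sham and a whole-cell stain to see boundaries. If the drugs give an ambiguous answer, film a gridded dish every 10 minutes from before the dose, then fix and find the same cells.

If the positives never divided, try 2, 4 and 8 Gy and see whether CtIP knockdown removes the foci. That would support resection-dependent loading in G1, though not necessarily completed recombination. Start by looking for pairs in the images you already have.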